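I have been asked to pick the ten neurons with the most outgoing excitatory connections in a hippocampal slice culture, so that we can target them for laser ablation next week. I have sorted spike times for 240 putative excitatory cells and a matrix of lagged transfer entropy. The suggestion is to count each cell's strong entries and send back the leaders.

I should remove anticorrelated pairs before counting anyone's connections. Transfer entropy scores predictable silence too, so an apparent hub could owe its rank to cells it never contacts. I'll compute each pair's lagged correlation, note what fraction of the strong entries is negative, and threshold only the positive pairs.

I could lose real outputs by using the wrong lag, though. If our timing is precise and delays differ, I'll begin with a lag scan at about 1 ms resolution and use the sign at each cross-correlation peak. Combining these steps is unproven, so I'll try it on simulated wiring before we ablate.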